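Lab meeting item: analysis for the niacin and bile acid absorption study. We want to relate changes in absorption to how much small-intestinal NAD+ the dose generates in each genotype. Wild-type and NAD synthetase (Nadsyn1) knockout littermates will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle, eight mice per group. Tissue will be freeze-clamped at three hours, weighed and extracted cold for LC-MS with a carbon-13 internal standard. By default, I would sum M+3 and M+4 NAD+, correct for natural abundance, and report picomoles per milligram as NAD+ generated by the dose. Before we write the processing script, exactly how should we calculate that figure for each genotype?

Summing M+3 and M+4 makes sense for tracing the ring, because redox cycling can remove the deuterium at position 4. But I want to relate absorption to the extra NAD+ the dose provides, and labeled molecules can replace unlabeled ones without enlarging the pool.

As I recall, intestinal NAD+ turns over within a few hours or faster. Even with a three-hour half-life, half the starting pool is replaced before collection. A large dose could supply much of that replacement, giving a strong labeled signal with no net gain. That error could be as large as the increase I am looking for.

It also won't cancel between genotypes. Wild types can turn nicotinic acid directly into NAD+, whereas knockouts stall at NaAD and depend on nicotinamide salvage. Any label in their NAD+ would have to arrive indirectly, for instance through microbial conversion. I could therefore see a huge difference in labeling with little difference in available NAD+. The vehicle groups give me the baselines needed to separate these.

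Freeze-clamping and cold extraction should limit degradation, and the internal standard handles recovery, provided its channel is clean. NaAD is one dalton heavier than NAD+, so the d4-NaAD accumulating in knockouts falls at nominal M+5. So does the natural isotope peak of M+4 NAD+, at about a quarter of its parent's intensity. If our standard is carbon-13 labeled at five positions, both could inflate it, so I need to confirm that NaAD separates chromatographically and that isotope correction covers the standard's channel.

For each mouse, I'll sum corrected M+0 through M+4 NAD+, quantify against the standard and divide by tissue mass. For each genotype, I'll report the dosed mean minus its own vehicle mean, with a confidence interval, as net NAD+ change at three hours in picomoles per milligram, comparing genotypes through the genotype-by-dose interaction. M+3 plus M+4 will be reported separately as label incorporation, since using it as the gain risks substantially overstating the wild-type response.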